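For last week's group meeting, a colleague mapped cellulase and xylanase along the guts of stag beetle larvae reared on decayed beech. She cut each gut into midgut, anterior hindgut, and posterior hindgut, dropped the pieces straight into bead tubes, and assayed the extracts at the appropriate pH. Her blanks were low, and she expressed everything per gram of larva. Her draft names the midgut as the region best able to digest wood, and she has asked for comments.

A gut homogenate mixes enzymes that were in contact with the wood and enzymes that stayed with the wall. Midgut wall enzymes lie outside the peritrophic membrane and probably finish off soluble fragments. They can dominate that region's signal, whereas the hindgut's signal comes largely from its lumen. Her careful assays therefore cannot yet support the conclusion.

She should dissect new, weighed larvae, slitting each segment and the midgut membrane in cold buffer at the local pH. The contents should be rinsed free without scraping, and only then should contents and wall be disrupted separately. After centrifuging, she should assay the supernatants and detergent extracts of the washed pellets, since wood can retain considerable enzyme.

Each rate is scaled to its whole extract and divided by larval mass. The deciding comparison is midgut contents against the summed contents of both hindgut parts, counting both extracts.

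Her ranking may survive, because the split varies among insects and is poorly documented. Similar luminal shares across regions would vindicate it. Either way, she should claim only capacity, as retention time also governs digestion.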